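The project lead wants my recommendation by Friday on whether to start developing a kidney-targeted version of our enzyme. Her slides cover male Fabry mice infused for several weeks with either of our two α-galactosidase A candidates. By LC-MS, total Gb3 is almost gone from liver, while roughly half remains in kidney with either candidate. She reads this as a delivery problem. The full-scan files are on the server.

Both candidates stall at about half in kidney, which is roughly where hydroxylated Gb3 would leave them. Mouse kidney holds species with one or two extra ceramide hydroxyls that infused enzyme scarcely lowers, and liver lacks them. That contrast between organs cannot by itself justify a targeting program.

I need to see what the residue contains. For acyl chains from C16 to C26, unsaturated forms included, I'll extract ordinary Gb3 and its partners 15.9949 and 31.9898 Da heavier. I'll scale to internal standard and protein, make three sums per animal, and tabulate each as a percentage of saline. The candidates get compared on the non-hydroxylated sum, as a geometric mean ratio with a confidence interval.

If that class remains high, delivery deserves investigation. If it has collapsed while the others persist, enzyme is reaching the responsive pool. I still couldn't call the kidney cleared, and it is unsettled whether the remainder is poorly hydrolyzed or sits in inaccessible cells. In that case I'll recommend resolving this before we commit to targeting.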